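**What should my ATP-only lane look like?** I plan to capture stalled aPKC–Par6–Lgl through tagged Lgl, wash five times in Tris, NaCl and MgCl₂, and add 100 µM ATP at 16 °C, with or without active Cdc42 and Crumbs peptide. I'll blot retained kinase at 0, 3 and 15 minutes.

**Best answer:** Your baseline depends on everything surviving the cleanup, and whatever a preparation removes can seem never to have been there. Rice leaves made transparent for microscopy can similarly lose fluorescent protein signal, possibly through poor fixation, so positive cells look negative.

Your washes probably remove the ADP sitting in the stalled kinase. ATP then needn't wait for its departure, the step that regulators may accelerate. Expect most kinase to be gone by three minutes, making Cdc42 and Crumbs look dispensable.

To see their contribution, reload the washed complex first. Incubate half the beads with 10 µM ADP and 10 mM MgCl₂, long enough that further loading no longer reduces ATP-only release. Avoid nucleotide-free rinses afterwards. On those beads, expect little release with ATP alone and nearly complete release by 15 minutes with ATP plus both regulators.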